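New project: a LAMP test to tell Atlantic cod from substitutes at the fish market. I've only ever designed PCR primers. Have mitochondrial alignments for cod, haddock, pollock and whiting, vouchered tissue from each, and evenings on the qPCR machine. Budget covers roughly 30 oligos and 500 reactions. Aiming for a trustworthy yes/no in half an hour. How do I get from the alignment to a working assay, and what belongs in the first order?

I'd design three cod-specific sets in different regions and screen them side by side, because LAMP performance is hard to predict.

Search cytb, COI and the ND genes for windows of 200 to 300 bases that are conserved within cod but differ from every substitute. First add Pacific cod, Greenland cod, Alaska pollock and saithe wherever missing, and get tissue if you can, since the other Gadus species are your hardest test.

Put those windows into PrimerExplorer or NEB's free LAMP tool. Each set has two outer primers (F3 and B3), two inner primers (FIP and BIP) that each join two binding sites, and two loop primers for speed. Aim for melting temperatures near 65°C for the loops and 60°C for F2, B2, F3 and B3. The default of about 65°C for F1c and B1c will do for choosing a region, though shorter versions often run faster or with cleaner blanks. Place several species differences at the 3′ ends of F2 and B2 or the 5′ ends of F1c and B1c, as one mismatch rarely stops LAMP.

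Your first order should contain:

- Three desalted cod sets (18 oligos).
- One set against conserved fish 16S (six oligos), so a failed extraction isn't called a substitute. That leaves six for shorter inner primers or a redesign.
- A warm-start fluorescent LAMP mix, ideally with dUTP and UDG against carryover.

Start with 1.6 µM inner, 0.2 µM outer and 0.4 µM loop primers and about 1 ng DNA in 25 µL. Run at 65°C for 60 minutes, reading the SYBR channel every 30 seconds, then melt. Never open finished tubes.

Spend about 100 reactions screening, looking for cod by 20 minutes and everything else flat past 45. Use 100 more on temperature (63 to 67°C), dilutions and a quick extraction such as hot alkaline lysis. Keep 200 for blind testing of several individuals per species, and the rest for repeats. If a relative amplifies, try warmer first, then move the inner primers.

If your best set is slow or its blanks rise, order three FIP/BIP pairs with both F1c and B1c trimmed from their 5′ ends to about 17, 14 and 12 bases (melting near 57, 47 and 40°C). The best length varies, so test all three at 65°C and keep the fastest clean pair. Recheck the substitutes, since trimming can remove species differences.

At the market, sample from inside the fillet with a fresh blade, because cod residue from shared knives can make a substitute pass.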